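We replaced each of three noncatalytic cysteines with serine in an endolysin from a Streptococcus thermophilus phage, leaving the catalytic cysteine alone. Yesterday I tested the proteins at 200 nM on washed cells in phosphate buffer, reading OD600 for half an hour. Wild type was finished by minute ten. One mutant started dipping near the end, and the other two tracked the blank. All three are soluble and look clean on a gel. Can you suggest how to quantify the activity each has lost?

That late dip may be the beginning of a full lysis curve, and the other two mutants may simply be further behind. An impaired endolysin can do little visibly for an hour or more, then clear the cells quickly. A slope from yesterday's window would count that delay as near-total loss.

1. Book the reader for at least three hours, with room to extend until the curves flatten out. This change matters most. The duration rests on little evidence and enzymes differ, so watch your slowest mutant finish before adopting a shorter run.

2. Keep every protein at 200 nM, because lag varies with dose. Begin near OD 0.6, shake briefly every five minutes and read once a minute. Sample faster initially if wild type's fall covers too few points.

3. Duplicate the wells with 10 mM dithiothreitol, and follow cells without enzyme in both buffers to the end. If reductant rescues a mutant, do not conclude that it was oxidized. Even pre-reduced enzyme can respond to reductant in the reaction.

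4. Correct each trace for its control's decline and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. The curve runs from plateau A1 down to plateau A2, passes halfway at t0, and has a width set by τ.

5. Tabulate lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), next to wild type. A mutation may change one much more than the other. If wild type falls immediately, call its lag unresolved and take its steepest slope from the readings. Reject fits that lack a lower plateau, and describe anything still flat as showing no lysis at 200 nM within the time recorded.

6. View the uncorrected curves before believing any difference in final OD, since correction can introduce one.

7. Plate for survivors at about one and three hours, with untreated cells sampled at the same times. Poor early killing followed by wild-type levels of killing means the mutant is delayed but active. Plating only at the end would miss that defect.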